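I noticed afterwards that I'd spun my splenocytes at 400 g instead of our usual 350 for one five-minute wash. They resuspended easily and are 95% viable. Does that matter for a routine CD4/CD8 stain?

No, that won't matter. Splenocytes are routinely spun at 300 to 500 g for five minutes, and easy resuspension with 95% viability shows that yours are in good shape. Carry on with the stain as usual.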